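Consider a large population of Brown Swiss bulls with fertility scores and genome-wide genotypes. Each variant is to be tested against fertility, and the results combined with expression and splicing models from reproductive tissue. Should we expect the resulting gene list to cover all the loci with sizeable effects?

The usual scan regresses on allele count, which tracks recessive effects poorly. Under Hardy-Weinberg proportions with allele frequency q, count has variance 2q(1−q), homozygous status has variance q²(1−q²), and their covariance is 2q²(1−q). Their squared correlation, roughly the chi-square fraction retained, is therefore 2q/(1+q), or one third at q = 0.2. Expect missed loci.

Testing each homozygote against the rest restores that signal and yields candidates even through dosage models. Where peaks strengthen, try each variant's better recessive result, signed for the alternate allele, beside additive input in S-PrediXcan and colocalization. Check inflation with simulated null traits that preserve relatedness, then follow up surviving candidates.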